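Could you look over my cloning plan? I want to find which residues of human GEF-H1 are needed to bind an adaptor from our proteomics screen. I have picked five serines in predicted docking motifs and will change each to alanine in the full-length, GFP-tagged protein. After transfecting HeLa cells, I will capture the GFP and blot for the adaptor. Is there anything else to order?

Order S886A primers too, after checking your isoform's numbering. A substitution can abolish binding indirectly by raising inhibitory phosphorylation at distant S886. Make twelve constructs: wild type, S886A, and each candidate on both backgrounds. Blot the precipitates for adaptor and phospho-S886, dividing both by captured GEF-H1. Compare singles with wild type and doubles with S886A. If phosphorylation rises and the double regains binding, that serine is dispensable and probably acts through regulation. Failure on both backgrounds supports a contact, provided you can exclude misfolding.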